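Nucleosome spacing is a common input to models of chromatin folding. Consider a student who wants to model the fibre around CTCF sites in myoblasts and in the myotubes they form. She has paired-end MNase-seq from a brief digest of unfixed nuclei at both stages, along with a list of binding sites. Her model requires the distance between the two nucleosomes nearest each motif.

That distance depends on which fragments count as nucleosomes. In such digests, bound CTCF sites can release central fragments of about 122–137 bp, so a 130–200 bp selection may place a false nucleosome on the motif. Measure flanking positions from 162–188 bp fragments, which retain linker DNA, omitting the 147 bp class. Profile 122–137 bp separately. Because this signal may include fragile nucleosomes, identifying it or inferring CTCF loss requires H3 ChIP after light and heavier digestion, plus CTCF ChIP at both stages. Laboratories disagree, so verify the limits by plotting length against distance from the motif.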